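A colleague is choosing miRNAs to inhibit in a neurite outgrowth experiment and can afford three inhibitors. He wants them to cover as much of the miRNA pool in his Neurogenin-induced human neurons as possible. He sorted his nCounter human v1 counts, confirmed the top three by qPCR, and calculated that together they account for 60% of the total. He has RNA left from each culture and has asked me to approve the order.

A ranking like this is built from whichever molecules the probes successfully report, and anything they miss drops out of both the list and the denominator. With v1, that can include miR-124, potentially the majority miRNA in these cells. His qPCR addressed only species already found. Were two thirds of the pool uncounted, his inhibitors would cover 20% and leave the largest target untouched.

I would hold the order. He should assay the remaining RNA for miR-124 and other expected neuronal miRNAs lacking counts. Two or more of his confirmed miRNAs can run alongside as anchors, provided their fold changes agree between platforms.

For each culture, a missed target's count is the positive-control-normalized anchor count × 2^(Cq anchor − Cq target). He should average over anchors, insert the result labeled as qPCR-derived, recompute all shares and then choose his three.

The estimate assumes similar assay efficiencies, so I want the spread and the shortlist from each anchor alone. Support for this kit failure is limited, and his own qPCR should decide. If the undetected candidates really are scarce, his order stands.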